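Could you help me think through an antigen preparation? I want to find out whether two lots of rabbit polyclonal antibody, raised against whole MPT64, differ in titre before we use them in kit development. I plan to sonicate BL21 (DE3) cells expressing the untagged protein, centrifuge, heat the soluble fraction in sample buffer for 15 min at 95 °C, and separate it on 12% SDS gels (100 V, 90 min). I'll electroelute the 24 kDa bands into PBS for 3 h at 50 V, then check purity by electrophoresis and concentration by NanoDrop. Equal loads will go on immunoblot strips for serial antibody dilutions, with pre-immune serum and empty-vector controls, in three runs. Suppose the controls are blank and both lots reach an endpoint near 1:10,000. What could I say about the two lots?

The first thing I'd consider is whether heating in SDS leaves anything for the antibodies to recognise. It will destroy many conformational epitopes, but polyclonals raised against a whole protein usually include plenty of antibodies to linear ones. Loss severe enough to spoil the comparison would give weak or absent bands, and a specific signal out to 1:10,000 shows that hasn't happened.

Your excised band will also contain some E. coli proteins of about 24 kDa, which a second gel won't resolve and which rabbit sera may recognise. Blank empty-vector strips, probed with both lots and carrying comparable host material, make these an unlikely source of the signal. Contaminants may bias the NanoDrop reading too, but with equal loads from one preparation, that error affects both lots alike and cancels.

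What needn't cancel is the proportion of each lot that recognises only folded MPT64. Different rabbits or bleeds can differ in this, and the blot largely misses those antibodies. That doesn't undermine your measured titres, but it limits how far they carry over to a kit that captures native protein.

You could therefore say that both lots specifically recognise recombinant MPT64 and have comparable immunoblot titres, about 1:10,000, against the denatured protein. Comparable means within the resolution of your series, so with twofold steps a difference of roughly twofold could go unnoticed, while a severalfold one is unlikely. That is a sound basis for taking both lots forward. If the kit will detect native MPT64, compare them in that format with unheated antigen before treating them as interchangeable.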